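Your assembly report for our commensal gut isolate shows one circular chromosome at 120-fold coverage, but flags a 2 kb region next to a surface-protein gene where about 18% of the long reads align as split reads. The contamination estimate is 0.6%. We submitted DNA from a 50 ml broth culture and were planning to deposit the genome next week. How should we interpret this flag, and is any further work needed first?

The likeliest explanation is an invertible element controlling the surface protein, with about 18% of your culture carrying the other orientation. This is common in gut commensals, and 0.6% contamination is reassuringly low. I'd spend a day on the existing reads before depositing.

1. Inspect the split reads in IGV. An inversion gives two consistent breakpoints, with the intervening segment on the opposite strand. Missing or extra sequence suggests a deletion, repeat variation or mobile element, while scattered breakpoints suggest artifacts.
2. Look for inverted repeats at the boundaries and a nearby recombinase, although the enzyme can be encoded elsewhere.
3. Build the alternative version and remap to both. Reads spanning the region should each fit one cleanly. If neither fits, or depth jumps, reassemble locally to check for a collapsed repeat.
4. If it remains ambiguous, run orientation-specific PCR on the submitted DNA and Sanger sequence the junctions. Finding both forms in several freshly purified colonies would support active switching.

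If it is an inversion, deposit the majority orientation on schedule, annotating the coordinates and minority read fraction. Resequencing is unlikely to help, because a new culture will probably become mixed again.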